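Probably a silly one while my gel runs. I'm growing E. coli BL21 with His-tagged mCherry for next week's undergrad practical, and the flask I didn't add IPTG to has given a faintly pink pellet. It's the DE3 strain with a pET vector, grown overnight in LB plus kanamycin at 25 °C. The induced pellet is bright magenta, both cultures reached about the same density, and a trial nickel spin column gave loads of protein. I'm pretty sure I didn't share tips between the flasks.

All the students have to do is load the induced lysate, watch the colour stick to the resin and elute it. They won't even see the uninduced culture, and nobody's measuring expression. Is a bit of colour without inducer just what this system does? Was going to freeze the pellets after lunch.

Yes, that's normal. BL21(DE3) makes a little T7 polymerase without IPTG, especially in overnight cultures, and mCherry is colourful enough for that leak to show. Go ahead and freeze the drained pellets at −20 or −80 °C. Splitting the induced cells first gives you a spare for the practical.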